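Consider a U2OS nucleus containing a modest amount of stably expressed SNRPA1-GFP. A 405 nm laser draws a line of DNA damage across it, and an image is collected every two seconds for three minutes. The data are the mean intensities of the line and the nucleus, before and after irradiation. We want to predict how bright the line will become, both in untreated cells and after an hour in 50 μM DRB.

Let C be total concentration and f the fraction free from splicing. With S unsaturated sites of affinity K, bound protein is approximately SKfC. Dividing by C gives relative enrichment, roughly SKf.

Predicting that DRB weakens the line assumes that only S changes. However, DRB can also release protein, and a tiny f has room to multiply. Expect a nearly flat untreated trace and a visible line after DRB.

Evidence for this mechanism is narrow. Check whether splicing inhibition and higher expression, which should also raise f, reveal the line too.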